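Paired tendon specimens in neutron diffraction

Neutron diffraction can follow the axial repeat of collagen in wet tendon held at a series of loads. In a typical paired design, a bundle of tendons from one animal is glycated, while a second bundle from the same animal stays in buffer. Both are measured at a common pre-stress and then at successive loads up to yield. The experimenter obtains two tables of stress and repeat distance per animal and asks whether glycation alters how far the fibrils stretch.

Most people first convert each repeat, D, to strain from its initial value, D₀. Yet heavy glycation can shrink D₀ by a nanometre or two, approaching native extension to yield, so merely regaining that length looks like greater extensibility. Pairing does not remove this effect.

Compare D₀ within pairs first, since the shrinkage varies with treatment. If it differs appreciably, plot stress against absolute D, compare D at yield, and express stiffness as the maximum slope in MPa/nm. Report percentages second, and claim a longer final repeat only when absolute D shows one.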